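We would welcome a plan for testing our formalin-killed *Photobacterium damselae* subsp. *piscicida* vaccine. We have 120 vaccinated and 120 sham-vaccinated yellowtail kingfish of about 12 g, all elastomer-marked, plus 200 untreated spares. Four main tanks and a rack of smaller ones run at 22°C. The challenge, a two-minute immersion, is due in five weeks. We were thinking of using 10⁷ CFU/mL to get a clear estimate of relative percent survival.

The most important change is to give every fish the same small wound. Healthy kingfish skin appears to block this bacterium during short exposures, so your controls could mostly survive, and adjusting the concentration is unlikely to help.

1. Obtain ethical approval for wounding.
2. Three weeks beforehand, test 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL, each on about 20 wounded spares split between two tanks. Include intact spares, because the technique has little evidence behind it. Take the concentration giving 60–80% mortality.
3. On the day, have someone blinded to treatment anesthetize each fish, nick the tail once with a scalpel (1–2 mm), and promptly immerse it for two minutes. Aerate the bath and plate a sample.
4. Stock each main tank with 30 fish per group. Infection rarely passes to uninjured tankmates, but add wounded, sterile-bath fish there and on separate water to check.
5. Euthanize moribund fish, and test their kidneys and those of survivors by culture and PCR.
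6. Report 100 × (1 − vaccinated mortality/control mortality), noting that skin-level protection may go undetected.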